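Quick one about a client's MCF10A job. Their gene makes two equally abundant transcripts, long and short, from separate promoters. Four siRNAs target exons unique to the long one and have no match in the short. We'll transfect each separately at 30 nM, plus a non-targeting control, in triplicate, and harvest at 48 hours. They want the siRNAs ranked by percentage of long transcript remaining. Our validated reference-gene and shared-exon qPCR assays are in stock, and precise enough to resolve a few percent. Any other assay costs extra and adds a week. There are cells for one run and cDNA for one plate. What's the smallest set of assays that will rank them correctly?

The case for using only stock assays rests on subtraction. The shared exon reports both transcripts, so complete loss of the long one leaves 50% of the signal, and long remaining is twice the total minus 100. That holds only if everything else stays put in every transfection.

The lipid can stress the cells, but it is common to all wells and the non-targeting control accounts for it. Losing the long product could induce the short promoter, but a modest response proportional to knockdown would distort the percentages while preserving their order. Direct cleavage of the short transcript is excluded by sequence. None of these justifies another assay.

The siRNAs themselves are harder to dismiss. Each carries a different seed, and at 30 nM each can repress its own set of unrelated genes, indirectly nudging the short transcript or the reference. The control has another seed and cannot correct that. Suppose one siRNA leaves 15% of the long transcript and raises the short by 15%, while another leaves 25% and does nothing else. The totals are 65% and 62.5%, so the better reagent loses. Triplicates would faithfully repeat that bias, however precise the qPCR.

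Measuring the long transcript directly removes the dependence on the short and makes reference drift much less damaging. A 10% normalisation error turns a true 20% into 22%, against 32% by subtraction. Fifteen samples with two assays in technical triplicate occupy 90 wells, leaving six for controls. There will be no cDNA for a later correction.

Run two assays, the stock reference and a new long-specific one, and accept the cost and extra week. Omit the shared exon. Validate the new assay on separate template before using the samples. Off-target drift is a risk rather than a certainty, but I am fairly confident that subtraction is too fragile to rank similarly effective siRNAs.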